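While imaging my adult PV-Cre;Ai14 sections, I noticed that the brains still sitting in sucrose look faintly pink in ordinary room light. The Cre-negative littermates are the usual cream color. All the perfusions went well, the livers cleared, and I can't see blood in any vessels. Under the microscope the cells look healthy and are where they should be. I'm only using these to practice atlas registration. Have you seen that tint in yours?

That tint is normal for PV-Cre;Ai14 brains. Ai14 makes so much tdTomato that you can see the protein in room light, often most clearly in the cerebellum, where parvalbumin cells are abundant. Your cream-colored negatives and clean perfusions fit that explanation.

Carry on with your registration practice. Just keep the remaining brains dark at 4°C, and cut or freeze them within a few days of sinking.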